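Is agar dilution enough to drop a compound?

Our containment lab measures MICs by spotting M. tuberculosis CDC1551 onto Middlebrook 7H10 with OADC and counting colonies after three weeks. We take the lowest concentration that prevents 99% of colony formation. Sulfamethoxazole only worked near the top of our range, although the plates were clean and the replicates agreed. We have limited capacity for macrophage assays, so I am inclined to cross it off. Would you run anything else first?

Yes, repeat the plates with vitamin B12 before deciding. CDC1551 carries a truncation in MetH, the methionine synthase that uses B12. On your agar, which has no added B12, it manages with the alternative enzyme, MetE. Inside macrophages it appears to pick up the vitamin, which represses MetE. With both routes closed, folate is thought to get stuck as methylfolate, and the sulfonamide MIC can fall by an order of magnitude or more. Replicating your present plates will never reveal that.

Here is what I would do.

1. Confirm your stock's metH truncation and add a MetH-intact strain such as H37Rv. Include a complemented CDC1551 control if one is available.

2. Pour three sets of plates: your usual agar, agar with 1 µM cyanocobalamin, and agar with cyanocobalamin plus 1 mM L-methionine. Keep them dark.

3. In each set, cover about 0.03–64 µg/mL sulfamethoxazole in doubling steps, and spot equal inocula of washed cells.

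4. Score each strain against drug-free plates with the same supplements. B12 alone can starve CDC1551 of methionine, and if that control does not grow, you have no MIC.

5. Raise the B12 concentration until the endpoint holds steady. The starting amount comes from liquid culture, so check that it works on your agar.

6. Divide the MIC on plain agar by the MIC on B12 agar. Expect a large value for CDC1551 and little change for H37Rv. If much of the shift remains with methionine, starvation alone is an unlikely explanation.

7. Test both strains in macrophages with ordinary 10% fetal bovine serum as a B12 source. Plate treated and untreated samples at 0 and 72 hours.

Be equally careful with a good result. You need activity against the intact strain before making claims about tuberculosis generally, and cell culture cannot tell you whether patients would benefit.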